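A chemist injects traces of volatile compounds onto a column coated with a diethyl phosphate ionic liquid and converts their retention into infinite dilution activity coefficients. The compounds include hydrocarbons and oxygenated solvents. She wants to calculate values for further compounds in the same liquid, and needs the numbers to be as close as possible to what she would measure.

For n moles of solute in N moles of salt, experiment uses x = n/(n + N). A COSMO-RS calculation with separate ions uses x′ = n/(n + 2N). Equating activities, γx = γ′x′, gives γ∞ = γ′∞/2. Apply this conversion exactly once.

Next, ln γ∞ is an excess chemical potential divided by RT. An energy error therefore appears as d = ln(predicted/measured). Similar solutes share interactions, so write d = b + e, where b is the mean bias for that family and level, and e is scatter. Then mean(d²) = b² + variance(e). This captures the shared bias, which ranking cannot detect.

Costlier quantum chemistry need not reduce b, probably because the interaction model dominates it. For hydrocarbons in these liquids, expect b to be negative but nearest zero at BP-SVP-AM1, and more negative at BP-TZVP. At BP-TZVPD-FINE, expect roughly +ln 10 for alkanes, but the smallest errors for alcohols, ketones and ethers.

Results vary across laboratories, so test this yourself. Run all three levels with matching input files, calculate √mean(d²) within each family, and use that family's lowest-scoring level.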